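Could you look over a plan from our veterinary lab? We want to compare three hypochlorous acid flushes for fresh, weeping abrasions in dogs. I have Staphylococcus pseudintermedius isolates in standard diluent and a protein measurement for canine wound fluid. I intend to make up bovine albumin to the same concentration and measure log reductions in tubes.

Matching protein won't necessarily match chlorine consumption, since exudate's breakdown products probably react faster than intact albumin. Low albumin overrates such flushes, and albumin with erythrocytes can underrate them.

Change the suspending medium to 15 g casein peptone, 5 g soy peptone and 5 g NaCl per liter, sterile, at pH 7.2. Combine suspension, 3 g/L albumin and flush at 1:1:8, adding the flush after two minutes. Count survivors neutralized at 1, 5 and 15 minutes. The limited evidence concerns human exudate, so also run filtered canine fluid in albumin's place, with cells in standard diluent.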